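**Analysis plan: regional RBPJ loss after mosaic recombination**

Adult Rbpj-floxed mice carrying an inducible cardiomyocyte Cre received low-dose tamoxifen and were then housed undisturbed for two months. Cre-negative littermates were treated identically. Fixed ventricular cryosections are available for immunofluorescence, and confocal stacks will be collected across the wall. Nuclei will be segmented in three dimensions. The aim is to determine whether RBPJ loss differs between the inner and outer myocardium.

Nuclei will be classified using a total-RBPJ antibody, Cell Signaling's rabbit D10A4. Clone T6709 will not be used for scoring, because its signal follows Notch activity and would make intact resting cells appear deleted. Loss in each layer will equal 1 − (positive myocyte fraction in Cre-positive mice ÷ that in littermates). The distinction between clones rests largely on chromogenic staining and is not consistent across laboratories. We will therefore first compare both by fluorescence on resting and injured control hearts, proceeding only if D10A4 clearly labels resting nuclei.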